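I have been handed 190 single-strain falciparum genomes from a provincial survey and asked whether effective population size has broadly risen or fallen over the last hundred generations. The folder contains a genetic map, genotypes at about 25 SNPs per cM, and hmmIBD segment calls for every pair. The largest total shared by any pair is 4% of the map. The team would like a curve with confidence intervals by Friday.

The most closely related pair shares only 4%, far below the quarter to half that siblings often share. That settles how I should prepare these samples.

I would worry if immediate relatives were present. Their segments, inherited from ancestors less than 1.5 generations back, can help create a false IBDNe dip around generation 20 even when called correctly. I would look for them by dividing pairwise shared length by map length, but that is exactly the figure I have been given. There is no sign of clones or siblings, so pruning would discard useful sharing and could inflate recent sizes.

I will therefore run IBDNe on all 190 genomes with the usual 2 cM minimum. The caller suits phased haploid data at this density, and a longer minimum would only weaken the older end of the curve.

Labs have had mixed results with these analyses, so I will make my routine check that the settings recover a smooth simulated history. Then I will send the overall trend with its intervals.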